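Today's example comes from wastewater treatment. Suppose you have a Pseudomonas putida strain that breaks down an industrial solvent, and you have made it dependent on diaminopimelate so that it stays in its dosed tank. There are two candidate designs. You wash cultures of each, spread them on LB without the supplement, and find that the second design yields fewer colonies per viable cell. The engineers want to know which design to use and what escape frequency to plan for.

Before you answer, ask what a mutant must do to be counted. It must get around the missing precursor, and its wall must also hold on your agar. LB can miss cells that manage only the first, which can make one design look safer than it is.

So give those cells support. Alongside LB, pour brain-heart infusion agar with sucrose at 100 g/L and magnesium sulfate at 5 mM, autoclaving those two additions apart from the base. Put the same independent cultures of both designs on both media, with supplemented plates for viable counts. Wait for slow colonies, and restreak each on its own selective medium. Then divide confirmed escapees by viable cells plated, and compare the designs within each medium using confidence intervals. Give the engineers each design's highest frequency.

How much might this matter? For D-alanine dependence in E. coli, think of roughly an order of magnitude, with apparent improvements sometimes disappearing. That evidence is narrow, and your organism and precursor differ, so let your paired plates decide. Then check persistence in the wastewater itself.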